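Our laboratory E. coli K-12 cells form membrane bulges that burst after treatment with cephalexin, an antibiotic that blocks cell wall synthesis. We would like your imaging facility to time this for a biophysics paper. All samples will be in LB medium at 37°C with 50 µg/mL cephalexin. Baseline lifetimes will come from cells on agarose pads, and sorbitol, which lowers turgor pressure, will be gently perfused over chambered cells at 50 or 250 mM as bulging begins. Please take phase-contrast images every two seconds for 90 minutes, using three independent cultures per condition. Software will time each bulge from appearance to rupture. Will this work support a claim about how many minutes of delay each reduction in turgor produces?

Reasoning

A delay is the difference between two lifetimes, so its size depends as much on the baseline as on the treatment. Agarose pads were developed to hold intact cells still, and their mechanical influence is usually ignored. A bulge is membrane protruding beyond the wall, and it ruptures after only a small stretch. On a pad it touches gel and glass, whereas in a chamber it expands into moving liquid. Support, oxygen supply and growth rate may all differ, plausibly shifting lifetime by as much as a modest sorbitol dose does. Since only chambered cells receive sorbitol, replication cannot separate these effects. Comparing 50 with 250 mM remains valid, but supplies no untreated baseline.

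The relation between sorbitol and turgor also matters. At 37°C, each mole per litre contributes about 2.6 MPa, so the additions raise external osmotic pressure by roughly 0.13 and 0.65 MPa. Normal E. coli turgor is around 0.03 to 0.3 MPa, so the higher dose could briefly abolish it. Cells then accumulate potassium and other solutes over minutes, restoring pressure during the interval being timed. Neither dose therefore corresponds to a fixed, known reduction in turgor.

Timing itself is less troubling. Two-second frames introduce errors of a few seconds, which are negligible against delays of minutes, and phase contrast needs little light. Ninety minutes should also cover most events, since bulges generally burst within minutes of forming.

As planned, the work is unlikely to support the numerical claim, chiefly because the change of mounting could be counted as a sorbitol effect. The baseline should be recorded in the same chambers, with cells from the same cultures switched to sorbitol-free LB containing cephalexin at the same flow rate and stage of bulging. The results should then be expressed as minutes of delay per sorbitol concentration added, with reduced turgor offered as the interpretation. With those two changes, the imaging should give a defensible estimate for the paper.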